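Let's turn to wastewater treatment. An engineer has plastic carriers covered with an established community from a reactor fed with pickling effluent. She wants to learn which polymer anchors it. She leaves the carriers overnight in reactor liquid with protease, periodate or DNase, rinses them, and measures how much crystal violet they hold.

You might expect every carrier to get paler. But colour reflects dye uptake as well as biomass, and protease or periodate can increase it, possibly by loosening a layer that stays attached. Meanwhile, DNase may reduce it despite the salt and the film's age. Evidence is sparse, so test each community. Divide the treated signal by its complete buffer control, both corrected with cell-free blanks, and look in both directions. A fall implicates the target in building or retaining biomass. Before calling a rise growth, check attached cell counts.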